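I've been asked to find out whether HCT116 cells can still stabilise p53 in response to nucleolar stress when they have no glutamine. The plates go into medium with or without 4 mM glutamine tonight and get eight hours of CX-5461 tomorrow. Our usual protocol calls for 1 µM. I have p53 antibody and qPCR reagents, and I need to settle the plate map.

That dose comes from fed cells. Without glutamine, 1 µM can fail even to lower pre-rRNA, leaving p53 flat although uL5 and uL18, which inhibit MDM2, are still being made. I could end up calling the pathway blocked without ever having triggered it.

About 10 µM can restore both responses, so I'll plate vehicle, 1, 3 and 10 µM in each medium. Alongside p53, I'll measure pre-rRNA by 5′ external transcribed spacer RT-qPCR, normalising to that medium's vehicle. I'll keep the lowest dose that moves both. A downstream block becomes worth chasing only if pre-rRNA falls and p53 doesn't follow.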